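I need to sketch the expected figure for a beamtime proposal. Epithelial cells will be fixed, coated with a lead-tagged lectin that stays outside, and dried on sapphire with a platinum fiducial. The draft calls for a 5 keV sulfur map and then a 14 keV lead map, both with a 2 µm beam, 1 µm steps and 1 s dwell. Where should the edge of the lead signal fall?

Drawing the two edges together assumes that the first scan is a passive observation. Yet any measurement that puts energy into a specimen may reshape it, and an overlay then displays a change over time as a difference in position.

For us, the sulfur scan could do the reshaping. Fixation and drying don't guarantee stability at 5 keV, where cells can shrink, probably because the absorbed dose is high. The lectin would move inward with the surface and seem to lie beneath it, while the platinum stayed put. I can't put a size on that gap, and with reports from other labs mixed, there may be none.

I'll draw matching edges, but rewrite the method so that the 14 keV lead map comes first, with full spectra, and the 5 keV map comes last. We'll use spare cells to focus and find the briefest adequate dwell. Photographs before and after will tell us whether our cells shrink, and I'll look for distortion along the slow scan direction too. If the outline departs from the first scan's zinc edge by more than about a beam width, the figure will use zinc.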